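The L95D mutation in an equine viral protein, Rev, is meant to reveal whether Rev molecules must associate to export RNA from the nucleus. It also disrupts their nuclear localisation. Export therefore fails even for RNAs that tolerate poor association, and the requirement is exaggerated.

The R509H mutation in the kinase BRAF is meant to reveal whether a drug's effect needs kinase dimers. It also weakens the binding of certain inhibitors, so a lost response may simply mean less bound drug. In both cases, properties housed in one structure prove hard to remove separately.

Consider a worked case.

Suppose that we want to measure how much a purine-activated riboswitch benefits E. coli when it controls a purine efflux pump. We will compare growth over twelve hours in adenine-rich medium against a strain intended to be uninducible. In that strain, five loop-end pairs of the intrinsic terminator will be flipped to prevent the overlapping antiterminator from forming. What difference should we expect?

Here too, one alteration touches two properties. Antiterminator pairing corresponds to protein association, the intended target. Termination corresponds to localisation or drug binding, which must survive. The error runs the other way, however. A damaged terminator lets the pump be made continuously, so the strains might grow alike and induction would seem worthless.

That outcome is plausible, because four loop-end flips can impair termination while preserving pairing, GC content and the U-tract. The mechanism is unknown. Before measuring growth, make fluorescent reporters with successive single flips from each end of the shared segment. Give each a companion lacking the aptamer and upstream antiterminator strand. Transfer to the pump strain the smallest change that holds the full switch off while its companion terminates like wild type.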